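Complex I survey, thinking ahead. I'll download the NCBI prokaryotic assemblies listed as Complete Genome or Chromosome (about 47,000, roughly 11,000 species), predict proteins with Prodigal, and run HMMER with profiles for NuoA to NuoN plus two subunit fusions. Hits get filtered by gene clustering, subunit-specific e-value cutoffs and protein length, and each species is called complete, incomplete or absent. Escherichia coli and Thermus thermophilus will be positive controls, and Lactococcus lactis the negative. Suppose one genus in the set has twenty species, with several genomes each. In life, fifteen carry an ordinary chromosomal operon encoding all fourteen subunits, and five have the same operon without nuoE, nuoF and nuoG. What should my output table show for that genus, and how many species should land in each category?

The calls depend on distinguishing fourteen clustered subunits from eleven. An ordinary nuo operon spans roughly 15 kb in a genome of a few megabases, so assemblies at this level should nearly always contain it intact. Even the small NuoK, at roughly 100 residues, is comfortably within Prodigal's range. An occasional frameshift or missed gene could affect one assembly, but is unlikely to recur across several genomes of a species.

The opposite risk is that homologues fill the real gaps, since some formate dehydrogenase and hydrogenase subunits resemble NuoE, NuoF and NuoG. A false complete call would require all three to pass the score, length and clustering filters. Such genes can cluster with one another, but a neighbourhood of tens of kilobases is only around one percent of the chromosome, so chance proximity to nuo is rare. Nothing given suggests such substitutes in this genus. Meanwhile, losing the three genes removes roughly 4 kb and leaves eleven subunits clustered, far too many to be mistaken for absence.

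The table should therefore show twenty species: fifteen complete, five incomplete and none absent. The five incomplete rows should lack NuoE, NuoF and NuoG while retaining NuoA to NuoD and NuoH to NuoN.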